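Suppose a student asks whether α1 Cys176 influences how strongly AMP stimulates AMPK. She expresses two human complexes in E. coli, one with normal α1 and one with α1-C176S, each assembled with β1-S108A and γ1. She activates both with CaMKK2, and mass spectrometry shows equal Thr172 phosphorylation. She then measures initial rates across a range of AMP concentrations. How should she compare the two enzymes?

With ordinary β1, we would pause. Bacterial wild-type autophosphorylates over half its Ser108, while C176S, on limited evidence, stays functional but lacks that phosphate. This changes drug responsiveness and warrants a pSer108 blot. However, both her complexes have alanine at position 108, so neither can carry phosphate there, and Thr172 is already matched. She can proceed normally. She should divide each rate by that enzyme's rate without AMP, fit the activation curves, and compare maximal stimulation and half-maximal concentrations across independent preparations.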